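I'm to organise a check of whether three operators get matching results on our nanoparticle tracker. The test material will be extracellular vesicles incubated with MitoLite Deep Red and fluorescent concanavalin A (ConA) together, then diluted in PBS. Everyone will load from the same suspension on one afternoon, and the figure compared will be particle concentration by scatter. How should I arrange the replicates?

Two labels will be reaching the same particles at once, and labels in that position can interfere despite having unrelated targets. With this pair, MitoLite fluorescence can almost vanish, possibly because ConA blocks or quenches it. That may well happen in my tube.

To mislead me, though, it would have to enter the number being compared, and a vesicle scatters light whether or not its MitoLite shines. Any clumping caused by the stain will also be common to all three operators, since they share a suspension.

I'll keep the staining as it is and put the replication into independent loadings. Each person will do five, in rotating order to spread any drift, and I'll compare the differences between operators with the spread within each operator's readings.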